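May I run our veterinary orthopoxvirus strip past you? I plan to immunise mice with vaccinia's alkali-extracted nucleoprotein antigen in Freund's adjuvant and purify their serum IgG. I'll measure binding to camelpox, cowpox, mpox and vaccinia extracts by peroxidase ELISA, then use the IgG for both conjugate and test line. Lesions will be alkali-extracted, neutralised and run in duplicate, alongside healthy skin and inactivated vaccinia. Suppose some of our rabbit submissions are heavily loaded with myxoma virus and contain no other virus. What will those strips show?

At first sight they should be negative, since myxoma is a leporipoxvirus and your antibodies are raised against vaccinia and checked on four orthopoxviruses.

The immunogen changes that, though. The alkali-extracted nucleoprotein fraction is the classical poxvirus group antigen, containing internal determinants shared across the vertebrate poxvirus genera, including myxoma. Total IgG from your mice should include antibodies to those shared determinants. With the same polyclonal on both conjugate and test line, myxoma antigen can bridge the two, and alkali extraction of the lesions releases exactly that material.

Might the cross-reaction be too weak to see? Only part of the IgG will recognise myxoma, so a lightly infected sample might be missed, but these lesions are heavily loaded. Your checks wouldn't warn you either. The ELISA contains only orthopoxviruses, and healthy skin tests only for reaction with host tissue. Duplicates would simply agree.

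So I expect those strips to show both a test line and a control line, with the test line perhaps weaker than for an equal load of vaccinia, despite there being no orthopoxvirus present. For genus specificity, use antibodies to an orthopoxvirus surface antigen such as A27, screened against myxoma, rabbit fibroma and parapoxvirus extracts. As designed, a positive strip means only that poxvirus antigen is present, and you would need PCR to assign the genus.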